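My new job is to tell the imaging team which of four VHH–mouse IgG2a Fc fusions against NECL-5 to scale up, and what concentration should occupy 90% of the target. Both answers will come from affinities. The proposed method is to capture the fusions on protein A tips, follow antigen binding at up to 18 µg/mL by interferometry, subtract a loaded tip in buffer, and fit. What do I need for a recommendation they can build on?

First I must watch each fusion in 18 µg/mL antigen for two hours and inspect the unsubtracted signal. Antigen binding can speed release from protein A, and this is known to occur with a fusion of this format. My buffer tip would report only the slower, antigen-free loss. A short run could end just where binding and shedding cancel, and I would mistake that for equilibrium.

That error would reach both answers. For simple 1:1 binding, 90% occupancy takes a free concentration of nine times KD, so any bias in KD passes straight into my estimate. Nor can I count on it cancelling in the ranking, since binders with the same Fc and target can behave differently.

For each fusion, I need three tips with equal loads: one for NECL-5, one for an unrelated protein and one for buffer. I also need an unrelated antibody, similarly loaded, in NECL-5. I will flag a fusion when only the matching combination loses signal faster than buffer. If it ends up under the buffer trace, I have confirmation of release.

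Unflagged fusions can stay on protein A with the usual subtraction. Flagged ones go onto amine-reactive tips, where retention does not rely on the Fc contact. That route works in practice, but it is not established as giving truer constants, so I will repeat the long exposure and make sure the decline has stopped before collecting the dilution series.

I could try shorter dips in less antigen if capture were my only option, but that might just conceal the distortion, and these numbers will decide a production run.

I will book the screen first and hold the scale-up recommendation until each affinity comes from either a passing capture assay or a checked covalent surface.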